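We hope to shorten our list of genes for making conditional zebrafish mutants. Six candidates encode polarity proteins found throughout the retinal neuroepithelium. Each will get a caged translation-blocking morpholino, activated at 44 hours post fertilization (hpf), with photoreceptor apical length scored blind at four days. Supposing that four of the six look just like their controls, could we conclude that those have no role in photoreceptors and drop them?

You would be ranking targets by their response shortly after synthesis stops. Wherever that is done, the ranking can reflect how long each product lasts as much as how badly it is needed, because molecules made earlier go on working.

All six proteins are present before your light pulse, and differentiation starts only eight hours after it, at about 52 hpf. Your screen therefore leans toward negatives, probably through leftover protein, and you might discard your best candidates.

So those four would remain untested. Polarity knockdowns in these cells show little or nothing even with ten hours of lead, and can require close to a day. Run the screen with uncaging at about 30 hpf, which largely preserves retinal layering. Evidence for that figure is limited and proteins differ, so add 24 and 36 hpf groups where you can. Count photoreceptors as well as measuring them, since losing the cells is also a reason to keep a gene on the list. Drop a candidate only if the cells are normal and staining shows that its protein was gone by 52 hpf.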